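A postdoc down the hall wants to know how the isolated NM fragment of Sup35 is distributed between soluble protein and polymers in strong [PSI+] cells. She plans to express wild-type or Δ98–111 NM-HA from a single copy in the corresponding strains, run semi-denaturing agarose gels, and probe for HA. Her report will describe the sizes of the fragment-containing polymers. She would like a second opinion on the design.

This deletion and this construct cause trouble when the fragment stands in for full-length Sup35. In 74-D694 with strong [PSI+], the deletion slightly enlarges aggregates, and adding matching NM-HA removes the difference. Someone asking about the mutant's ordinary aggregates would therefore need tracer-free strains.

Her subject, however, is the fragment, and her report concerns the polymers that contain it. Any influence NM has on those polymers belongs in her answer. Replacing it with a full-length tag would remove the very thing she wants to examine.

She should grow independent cultures under the same conditions, load equal amounts of lysate protein, and run the unboiled samples together. She can then compare the HA smears and monomer signals on unsaturated exposures, keeping fragment expression levels in view. If the smears coincide, the right reading is that the fragment-containing polymers are similar in size at the gel's resolution.

The proposed conclusions already fit what the experiment measures. I recommend that she proceed with NM-HA as planned.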